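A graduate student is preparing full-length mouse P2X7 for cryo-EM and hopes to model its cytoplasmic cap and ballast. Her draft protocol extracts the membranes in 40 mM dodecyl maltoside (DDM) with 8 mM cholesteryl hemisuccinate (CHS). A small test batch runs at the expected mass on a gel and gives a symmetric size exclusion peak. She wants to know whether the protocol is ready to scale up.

**1. What would a hurried review of her protocol get wrong?**

It might declare the CHS too low to preserve the cytoplasmic domains. That concern belongs to human P2X7, which needs about 17 mM CHS in 40 mM DDM. With too little, the human receptor gives weak or missing cytoplasmic density while its other domains still reconstruct.

**2. Which detail decides her case?**

Her receptor comes from mouse. Both mouse and rat P2X7 can yield complete maps after extraction with 8 mM CHS, so she has no reason to increase it.

**3. How should she proceed?**

She should scale up as drafted, mixing for 90 minutes and spinning at 186,000 × g for an hour, both at 4 °C. Affinity purification follows in Tris-buffered saline with 5% glycerol, 1 mM DDM and 0.2 mM CHS. She can finish with size exclusion in 20 mM HEPES at pH 7.0, 100 mM NaCl and 0.5 mM DDM, then freeze grids and classify the particles as usual.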